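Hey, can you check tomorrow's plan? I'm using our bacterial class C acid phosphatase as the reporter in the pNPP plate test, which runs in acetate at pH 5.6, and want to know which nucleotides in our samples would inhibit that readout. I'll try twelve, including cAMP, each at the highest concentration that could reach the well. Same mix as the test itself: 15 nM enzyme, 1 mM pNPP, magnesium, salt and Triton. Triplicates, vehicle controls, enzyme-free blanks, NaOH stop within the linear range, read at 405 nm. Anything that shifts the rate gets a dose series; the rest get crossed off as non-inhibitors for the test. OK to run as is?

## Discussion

Could the enzyme simply consume some of the nucleotides? Yes, class C acid phosphatases hydrolyze many nucleoside monophosphates. A competing substrate would slow pNPP turnover, and its effect could fade as it is used up. But that would also happen in the real test. With the same enzyme concentration and timing, the screen should capture the interference that matters.

Could 1 mM pNPP hide a weak competitor? It could, and that would matter if you wanted binding constants. You only want to know what disturbs this readout. A nucleotide that is outcompeted here should be outcompeted there too. That goes for cAMP as much as the others.

What about the magnesium? Triphosphates can bind it, and the enzyme needs a divalent metal. That could lower the rate without any binding at the active site. Is that a false hit? Not for your purpose, since it would lower the rate in your samples as well. The acetate, salt and Triton might also alter activity, but they match the test.

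Does the NaOH do anything besides stop the reaction and develop the color? It can precipitate magnesium hydroxide and slowly hydrolyze pNPP. The enzyme-free blanks get the same treatment, so they should account for both. The nucleotides themselves absorb in the ultraviolet and contribute essentially nothing at 405 nm. Phosphate released from them is colorless, and any inhibition it causes belongs in the result.

Is one concentration enough to cross a compound off? I think so. You are using the highest level that could reach the well, and I see no likely reason for a lower level to inhibit more. Your conclusion is also limited to this test, which is what the design supports.

I am fairly confident that the plan is sound. Run it as is.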